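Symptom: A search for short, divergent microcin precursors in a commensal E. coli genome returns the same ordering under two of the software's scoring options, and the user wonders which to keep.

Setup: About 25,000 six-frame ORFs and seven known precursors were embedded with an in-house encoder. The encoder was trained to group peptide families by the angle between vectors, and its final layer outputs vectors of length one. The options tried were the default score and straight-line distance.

Keep the default cosine score and continue with the search. Your encoder produces unit vectors, for which squared Euclidean distance equals 2 − 2 × cosine similarity. The two orderings must agree, so nothing is broken.

Cosine becomes a concern when short, divergent peptides are sought across a genome with mean-pooled ESM-1b embeddings. Those vectors vary in length, and cosine can miss real members for every query, possibly because it ignores that length. Manhattan or Euclidean distance on the unnormalized vectors is preferred there, although reports from different labs are mixed. Here, the outputs have no variation in length to lose, and angle is what the model was trained to use.

Calculate q·x for each query and ORF, and sort from largest to smallest. As with any encoder, confirm that known members retrieve one another in the top five against a full genome, leaving out self-matches. Then examine the recurring top hits for a double-glycine-type leader and a neighboring exporter. Describe a negative as "not detected" only if that routine control succeeds.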